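An unchanged outcome can conceal a change in what produces it. Today's reading offers an example. Aphids grow badly on virus-infected plants with faulty RNA silencing, even when one viral gene is missing. The gene seems irrelevant until feeding and recovery are examined: the plants appear toxic with it, and merely unappetising without it. Why this happens remains unsettled.

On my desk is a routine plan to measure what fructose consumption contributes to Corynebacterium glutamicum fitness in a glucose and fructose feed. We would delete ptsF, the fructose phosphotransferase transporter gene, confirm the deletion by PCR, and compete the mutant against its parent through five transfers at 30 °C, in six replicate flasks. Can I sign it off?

Not on PCR alone. Our counts would be as blind to mechanism as aphid growth is. Deterrence keeps the aphids small in place of toxicity, and another transporter, perhaps the glucose one, could keep fructose flowing in place of PtsF. The biology is unrelated, but the error would be alike: I'd see little difference and decide that fructose hardly matters.

E. coli sets a precedent. It can grow on sorbose after losing the transporter genes sorAM, probably through other phosphotransferase systems, but not after losing the reductase gene sorE. Whether our organism behaves similarly needs testing.

I'll map where each possible entry route leads, and spend our deletion on the first pathway-specific enzyme without a substitute, if one exists. With fructose, the routes may not converge that early. Whichever mutant we make must fail to grow on fructose alone over 72 hours, beside parent and no-carbon controls. I'll also require broth curves with and without fructose, because sugar sensitivity from an enzyme block would exaggerate the parent's nutritional advantage.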